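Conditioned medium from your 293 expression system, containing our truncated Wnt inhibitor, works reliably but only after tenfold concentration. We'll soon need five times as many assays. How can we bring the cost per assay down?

I'd first shrink the assay, since moving from 24-well to 96-well plates cuts medium use about fivefold. Titrate the concentrate too, as you may be using more than necessary. Then improve production:

- Make a stable pool to eliminate repeat transfections, and collect two or three harvests in minimal volume, 48 hours apart.
- Compare collection with and without serum, which often keeps Wnt proteins soluble, and use low-binding tubes.
- Concentrate pooled batches in a reusable stirred cell, then freeze single-use aliquots, with matched control medium.

Before scaling up, blot cells, medium, concentrate and flow-through. Protein stuck in cells calls for a better signal peptide or truncation boundary, while losses during concentration call for a different membrane. If the assay permits, coculture with producer cells avoids concentration altogether.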